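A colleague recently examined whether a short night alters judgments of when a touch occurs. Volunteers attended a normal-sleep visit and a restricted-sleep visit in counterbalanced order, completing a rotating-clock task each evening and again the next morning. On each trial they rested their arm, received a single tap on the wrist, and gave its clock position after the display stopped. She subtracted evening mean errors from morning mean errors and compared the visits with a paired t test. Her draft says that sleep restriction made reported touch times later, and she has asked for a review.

Her analysis suits the experiment and can go ahead.

Baseline-corrected clock judgments deserve a closer look when a trial contains two events, such as a button press and the tap it causes. A participant may sometimes answer about the wrong one, which displaces the average by around the share of mistaken trials times the separation between the events. In that setting, each person's responses should be fitted with a false-report mixture and compared with null and causal-inference accounts before the shift is called binding.

In her task, the arm was at rest and there was one tap per trial. Even a very sleepy volunteer had no competing event whose time could be substituted. That source of bias is absent, and the extra models are unnecessary.

The final report should document the usual calculation.

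1. Score every response as the judged position minus the actual position at the tap, taking the shorter way around the dial. Convert this to milliseconds using the clock's speed.

2. Remove trials only under the rules set in advance, such as a failed tapper or no response, and give the number lost in each session.

3. Compute four mean errors for each volunteer, covering the evening and morning of both visits.

4. Subtract evening from morning within each visit. This removes any steady personal tendency to read the hand early or late.

5. Subtract the normal-sleep change from the restricted-sleep change. This accounts for ordinary overnight and time-of-day effects.

6. Plot these contrasts to check that no single volunteer drives the result. Divide their mean by its standard error, SD/√n, to obtain t with n − 1 degrees of freedom, where n is the number of volunteers. Give the effect in milliseconds with a 95% confidence interval.

This is the paired test she has already run. Her conclusion concerns reported touch times, which is what she measured, and it can stand provided the interval supports a later shift.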